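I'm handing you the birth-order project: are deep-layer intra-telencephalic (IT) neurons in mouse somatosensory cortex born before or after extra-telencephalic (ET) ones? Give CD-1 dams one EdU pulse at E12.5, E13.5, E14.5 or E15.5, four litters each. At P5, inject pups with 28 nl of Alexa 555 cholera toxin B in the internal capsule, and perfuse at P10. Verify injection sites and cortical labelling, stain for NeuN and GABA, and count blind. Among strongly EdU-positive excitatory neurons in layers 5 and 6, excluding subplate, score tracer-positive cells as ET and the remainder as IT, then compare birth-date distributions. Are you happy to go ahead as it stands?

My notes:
Four pulse dates should span most deep-layer neurogenesis. Some layer 6 cells will predate E12.5, but a shift between classes ought to show within this window. EdU dilutes in progenitors that keep dividing, so counting only strongly labelled nuclei is a reasonable way to catch cells born soon after the pulse. Four litters per date will do, with the litter as my unit.

Could other cells contaminate the counts? NeuN removes glia, GABA removes most interneurons, and subplate is excluded. Five days is ample for cholera toxin transport in a pup, and descending axons have reached the internal capsule well before P5. Neither cell type nor timing troubles me much.

What about the remainder, though? A tracer-positive cell has evidence of a descending axon, whereas a negative cell has only failed to take up tracer. A 28 nl deposit will probably reach just part of a broad, topographically ordered tract, and passing fibres take up this tracer unevenly. Every missed ET neuron therefore becomes IT. Layer 6 is full of early-born corticothalamic cells, so even a modest miss rate could make IT look older than it is, hiding a real difference. If uptake differs between layer 5 and layer 6 projections, it could even reverse the order. Checking injection sites confirms that I hit the tract, but cannot establish that labelling was complete, and blind counting would faithfully preserve the error.

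I won't go ahead as written. I'll give the same pups Alexa 647 cholera toxin B in contralateral somatosensory cortex, choose an EdU colour to fit, and score IT only by that positive label, counting where the two labelled fields overlap. Unlabelled cells stay unclassified. This samples callosal IT neurons, so I'll word the conclusion accordingly. I can't predict how large the original bias would be, but I'm confident the single-tracer design couldn't distinguish it from biology.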